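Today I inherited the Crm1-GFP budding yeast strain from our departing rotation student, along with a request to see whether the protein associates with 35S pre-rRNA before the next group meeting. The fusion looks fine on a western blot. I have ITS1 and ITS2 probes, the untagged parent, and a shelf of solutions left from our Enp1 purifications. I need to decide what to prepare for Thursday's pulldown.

The natural first move is to borrow the Enp1 Tris/acetate/magnesium/Triton buffer, but that can leave Crm1 without any pre-rRNA. Instead, I'll bind and wash in 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate and 0.2% NP-40 Alternative, adding protease and RNase inhibitors. This should retain 35S, 27S and 20S without extra Ran. It isn't widely validated, so I'll test both recipes on one lysate. Unless the known pre-40S and pre-60S cargoes appear, I can't interpret missing 35S.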